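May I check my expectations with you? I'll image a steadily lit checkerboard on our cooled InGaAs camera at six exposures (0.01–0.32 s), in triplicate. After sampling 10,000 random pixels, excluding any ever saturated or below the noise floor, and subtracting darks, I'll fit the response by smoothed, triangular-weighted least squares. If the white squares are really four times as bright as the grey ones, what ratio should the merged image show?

A pixel's dark-subtracted value depends on irradiance multiplied by exposure time, passed through the camera's response. With steady lighting, each pixel's irradiance stays fixed, so stepping through known times traces out that response. The fit joins the overlapping stretches from bright and dim pixels into one curve. The merge then inverts the curve, divides by time and averages, giving irradiance up to a single unknown scale factor, which cancels in a ratio.

Is there enough overlap to tie the white squares to the grey ones? Your exposures span 32-fold, and the squares differ only fourfold. Assuming doubling steps, a grey square at 0.08 s should read the same as a white one at 0.02 s, and there are four such pairings in the series. That fixes their ratio almost directly from the exposure times, even if the camera is nonlinear.

The same pairing explains why the smoothing has little room to distort it, since equal readings map to equal exposures whatever the curve's exact shape. Triangular weighting favours the reliable middle of the range, your exclusions keep clipped and noise-dominated pixels out of the fit, and thousands of pixels in triplicate are ample for one smooth curve.

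So the merged image should show white squares about four times as bright as the grey. Read that from the linear values, before any tone mapping for display.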